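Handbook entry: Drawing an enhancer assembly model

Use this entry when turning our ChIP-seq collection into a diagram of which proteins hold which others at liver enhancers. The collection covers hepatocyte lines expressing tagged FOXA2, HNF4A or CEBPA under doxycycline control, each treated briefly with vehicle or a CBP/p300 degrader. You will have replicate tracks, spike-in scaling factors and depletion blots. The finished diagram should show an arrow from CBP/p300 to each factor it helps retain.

These tracks usually come from cultures induced together and then divided between vehicle and degrader. The degrader may raise transgene expression, so a flat track can combine more protein with weaker binding and cost the diagram a real arrow.

1. Obtain quantitative nuclear tag blots for both arms under the ChIP schedule. The rise is not established across cell types, so each line needs checking.
2. Wherever levels differ, vary doxycycline in the degrader arm until its protein equals the vehicle level. This step matters most, because spike-in scaling and replicate agreement leave abundance differences intact.
3. Repeat those ChIPs, confirming depletion and equal protein in the same cells. Rescaling old tracks by abundance assumes a linearity that binding may lack.
4. Score previously CBP/p300-rich sites apart from poor ones, since overall peak counts can obscure redistribution.
5. Draw an arrow where matched occupancy falls, and corroborate it with an inhibitor or interaction mutant, also checked for abundance. Omit it where occupancy persists, stating the treatment interval. Mark factors with unmeasured abundance as unresolved, because either explanation remains open.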